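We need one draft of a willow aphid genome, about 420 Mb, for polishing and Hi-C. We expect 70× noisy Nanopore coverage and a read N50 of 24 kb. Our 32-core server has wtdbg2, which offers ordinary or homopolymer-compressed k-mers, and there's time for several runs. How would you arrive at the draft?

Needing one output doesn't oblige you to choose one setting. Where a setting alters which clues a program sees, each choice may solve a different part of the puzzle. Seed type probably alters which overlaps wtdbg2 finds, so even your best run could lack genes and joins present in another.

The two types can be complementary enough that their merge is fuller and more contiguous than either. Run `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`, both with `-L 15000` if enough coverage remains. Compare which BUSCO genes are complete, even if the totals match, and align the drafts. If the weaker adds genes or joins, use quickmerge with the more complete as query, `-ml 10000`, and `-l` near the other's N50.

Experience with this is slight, so run Flye as well. Compare all the candidates unpolished, and polish the merge if it leads on completeness and contiguity with sensible size and duplication.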